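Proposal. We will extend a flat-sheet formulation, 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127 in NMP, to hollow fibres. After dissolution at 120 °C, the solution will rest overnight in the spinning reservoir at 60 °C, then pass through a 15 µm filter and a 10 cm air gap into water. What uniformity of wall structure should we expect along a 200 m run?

Review. The design trusts a heated vessel to supply a homogeneous feed. That trust is misplaced for any liquid whose components part company as temperature rises. A long, still hold lets the phases coarsen and settle, and an outlet then draws them off unevenly.

This formulation will be two-phase in the reservoir. I would suspect variation along the fibre, though its extent on this rig is unknown, and the applicants could spend weeks blaming the filter or air gap.

Adjusting the jacket will not solve it. With 20 wt.% polyphenylsulfone, 10–15 wt.% F127 is immiscible from 20 °C to approximately the solvent's boiling point. A clear solution is obtained by chilling to about −16 °C and rewarming no further than room temperature, where the phases are slow to reappear.

The applicants should degas first, cool, remix any layers and chill the sealed batch, trying overnight. It should come back to 20–25 °C passively and be loaded promptly into an unheated reservoir and line. The evidence concerns flat sheets, so they must check that the solution can be pumped at that temperature and remains clear for a whole run. I recommend tracking turbidity in a spare aliquot and in samples from the spinneret, and shortening the run to fit.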